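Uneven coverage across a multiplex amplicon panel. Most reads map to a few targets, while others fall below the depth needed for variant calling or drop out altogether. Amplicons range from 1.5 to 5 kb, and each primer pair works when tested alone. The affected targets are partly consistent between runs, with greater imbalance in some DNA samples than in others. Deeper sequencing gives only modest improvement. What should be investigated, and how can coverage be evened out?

The likeliest cause is competition favouring short, efficient amplicons, made worse by variable DNA quality. Plot depth against length and GC content for each sample, then investigate in this order:

1. If long targets consistently suffer, separate short and long amplicons into different pools, allow a minute per kb and use about 25 cycles.
2. If they fail mainly in certain samples, check DNA integrity. Re-extract fragmented samples, and clean up those that improve on dilution.
3. If particular targets fail regardless of length, separate interacting or overlapping pairs, halve dominant primers and double weak ones. Try 3% DMSO for GC-rich targets.
4. If one target fails in particular individuals, check for primer-site variants and redesign, since these can also hide an allele.

Amplify any remaining stubborn targets individually and pool by molarity before library preparation.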